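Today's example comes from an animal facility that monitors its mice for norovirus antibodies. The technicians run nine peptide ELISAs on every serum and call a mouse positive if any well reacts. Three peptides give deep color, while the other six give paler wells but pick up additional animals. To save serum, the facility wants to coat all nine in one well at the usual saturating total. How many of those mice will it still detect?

It will probably detect fewer. A shared well typically reads below a serum's best peptide, even with antigen in excess, probably because antibodies seldom find identical neighbors for both arms and wash off. Strong peptides tolerate this, but moderate panels can lose twenty points of sensitivity or more. So begin with the three strong ones. Give each candidate mixture its own cutoff from negative mice, and compare it with separate wells on the same sera. Keep additions only if they gain positives overall at equal specificity. Check even pairs, because laboratories' experiences differ.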